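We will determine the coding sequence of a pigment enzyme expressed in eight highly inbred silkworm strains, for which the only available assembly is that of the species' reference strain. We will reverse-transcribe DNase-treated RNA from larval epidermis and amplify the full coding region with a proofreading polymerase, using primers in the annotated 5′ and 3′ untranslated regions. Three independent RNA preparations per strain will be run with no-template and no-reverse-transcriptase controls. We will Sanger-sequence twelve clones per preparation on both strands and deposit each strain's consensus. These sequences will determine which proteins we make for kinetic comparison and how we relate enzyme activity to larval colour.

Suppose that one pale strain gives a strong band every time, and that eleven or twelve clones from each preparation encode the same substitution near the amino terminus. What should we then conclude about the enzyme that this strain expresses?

The same substitution in nearly every clone from three independent RNA preparations is very unlikely to be a copying error. Such errors would be scattered among preparations, and reading both strands deals with miscalled bases. DNase treatment and clean controls would make genomic DNA or reagent contamination unlikely, while inbreeding leaves little room for a hidden second allele. I would be confident that the strain makes a transcript carrying this change.

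The strong band says much less about how common that transcript is. Product accumulates with each cycle only until the reaction reaches its plateau, after which a scarce template and an abundant one can give equally bright bands. Sequencing more clones would not help either, since every clone comes from molecules that carry both primer sites.

Those sites were chosen from the reference annotation. If the pale strain mainly uses another promoter and first exon, or an insertion has changed splicing at that end, its principal message could lack the forward primer site altogether. A minor transcript of the reference type would then amplify without competition and give exactly the result described. The position of the substitution makes this especially relevant, because an alternative first exon could replace or omit the very stretch that contains it. Nothing here shows that this has happened, but none of the proposed controls would reveal it.

The consequence would be kinetic measurements on a protein that the larva scarcely makes. Pallor might then be attributed to one amino acid when it actually reflects a different amino terminus or low expression.

I would conclude only that the strain expresses a transcript encoding the substitution, and the deposited sequence should be described that way. Before choosing proteins, I would ask for 5′ RACE from a downstream coding exon in the pale and reference strains, followed by quantitative PCR comparing the recovered forms with a shared coding region. If the cloned form accounts for most of the message, it is reasonable to treat it as the main enzyme and test whether the substitution changes its activity.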